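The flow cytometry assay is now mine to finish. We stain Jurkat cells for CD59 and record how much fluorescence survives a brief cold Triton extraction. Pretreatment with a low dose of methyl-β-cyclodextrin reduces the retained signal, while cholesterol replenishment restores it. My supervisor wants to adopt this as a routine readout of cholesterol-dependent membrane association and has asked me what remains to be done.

The cytometer can't tell me what cyclodextrin removed. Phosphatidylcholine and sphingolipids may leave while bulk cholesterol appears untouched, and replenishment could rescue by compensation. Not every lab finds this, so our cells need checking.

I'll prepare detergent-free membranes from parallel vehicle, treated, replenished and recovery tubes, then measure all three classes per milligram of protein. Each loss is 1 − treated/vehicle. Our proposed label is supported if only cholesterol falls and replenishment returns it and retention to baseline. Should others fall, I'll call retention cyclodextrin-sensitive and restored by cholesterol loading, then try inhibiting cholesterol synthesis.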